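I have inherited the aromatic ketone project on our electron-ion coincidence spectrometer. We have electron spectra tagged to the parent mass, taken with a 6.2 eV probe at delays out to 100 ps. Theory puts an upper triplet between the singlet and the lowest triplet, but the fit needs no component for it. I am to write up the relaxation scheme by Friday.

My instinct is to say that this triplet drains instantly, but it could be long-lived and undetectable. Mass tagging only sorts molecules that were ionized, and ionization tends to leave the original hole untouched.

I will calculate each state's configuration, remove its excited electron, and find the gap to the resulting cation at that state's geometry. Triplets with no matching low singlet deserve particular care. Wherever the gap approaches or exceeds 6.2 eV, silence tells me nothing about lifetime. In that case I will request transient absorption at our pump wavelength and look for a slower step.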